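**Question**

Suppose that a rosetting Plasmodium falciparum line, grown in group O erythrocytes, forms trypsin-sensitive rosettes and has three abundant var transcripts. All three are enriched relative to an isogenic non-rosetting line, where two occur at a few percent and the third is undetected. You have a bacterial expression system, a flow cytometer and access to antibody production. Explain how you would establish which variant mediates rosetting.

**Model answer**

The comparison invites an all-or-nothing shortlist, containing only what the negative sample lacks entirely. Shortlists modelled on textbook positives lose genuine cases that depart from the model, and nobody examines the losses. Electrophysiologists risk this when they require large currents from tiny, fragile tumour-derived immune cells, whose real proton currents would probably often fail the standard.

Here the vulnerable candidates are the two shared transcripts. A low level in a non-rosetting population does not show that a product cannot bind. Dropping them could leave the third wrongly credited with rosetting.

Surface staining cannot decide the matter. In a few cultured lines, cells appear to display two PfEMP1s, so a variant found only in rosetting parasites can stain nearly all mature infected cells while merely accompanying the adhesin. I would therefore express NTS-DBLα from all three at once. I would measure erythrocyte binding at 100 µg/ml, alongside known rosetting and non-rosetting domains, then test IgG against each at 0.1–100 µg/ml for an hour at 37°C. The adhesin should stain, bind and have its rosettes disrupted by antibody. A variant that stains but fails both functional tests is probably a passenger.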